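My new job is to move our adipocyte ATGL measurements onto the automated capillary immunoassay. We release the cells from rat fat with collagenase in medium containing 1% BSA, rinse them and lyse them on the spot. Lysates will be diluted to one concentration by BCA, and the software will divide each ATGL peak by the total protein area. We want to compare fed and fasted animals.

Changing instruments leaves my denominator vulnerable, because the capillary's total protein label detects albumin, just as BCA does. Some BSA persists through rinsing, and against these protein-poor cells it can noticeably depress every ATGL ratio. I will therefore keep it out of the entire isolation, beginning with the collagenase medium. Immediate lysis makes that reasonable, but there is little evidence on cell recovery. I will process matched portions of fat with and without BSA, compare how many cells I get, and look for an albumin peak.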